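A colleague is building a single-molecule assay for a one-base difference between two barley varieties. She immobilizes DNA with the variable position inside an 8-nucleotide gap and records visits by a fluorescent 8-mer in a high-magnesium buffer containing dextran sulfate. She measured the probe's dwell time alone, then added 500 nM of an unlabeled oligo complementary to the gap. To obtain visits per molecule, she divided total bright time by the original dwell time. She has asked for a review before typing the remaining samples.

The division needs revisiting, because it assumes that visits last just as long with the unlabeled oligo present. At 100–600 nM, a complementary competitor can markedly shorten them, even without a designed toehold. Her calculation would then underestimate the number of visits and credit the whole signal loss to blocked gaps. I recommend the following.

1. Titrate the matched competitor and a single-mismatch competitor separately, from zero to 600 nM. Expect the mismatch to suppress binding too, but much less.

2. Most importantly, refit the dwell distribution at every concentration. If two exponentials are needed, use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are the component populations.

3. Plot 1/τ against competitor concentration C and try 1/τ = 1/τ₀ + kC, with τ₀ the probe-only dwell. Fit k from these data, since toehold-free rates for long duplexes may be far too slow.

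4. Count visits directly. Blocking makes them rarer, but brief ones also go undetected, so repeat with shorter exposures. Finish without competitor to check for lost sites.

5. Compare competitors by localizations per molecule, remembering that this reflects frequency multiplied by dwell time.

6. Start with 100–200 nM probe and threefold excess competitor, then adjust for the best contrast between match and mismatch. Test all four base variants and call the base from the competitor leaving the fewest localizations. Drop poorly sampled molecules and validate on barley of known genotype.

The competitor may invade at frayed probe ends, although that mechanism is unproven. The evidence is clearest for one short gap in crowded, high-magnesium buffer, and findings differ between laboratories. Her own titration should decide the matter. If dwell times stay flat, she can keep the blocking interpretation.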